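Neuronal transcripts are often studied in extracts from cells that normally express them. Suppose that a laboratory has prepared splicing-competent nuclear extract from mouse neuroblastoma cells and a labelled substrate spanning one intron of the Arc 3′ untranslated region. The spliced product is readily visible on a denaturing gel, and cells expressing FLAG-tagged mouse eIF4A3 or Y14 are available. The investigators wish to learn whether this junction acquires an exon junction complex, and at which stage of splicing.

A protein can accompany an RNA without being fastened to it. In a gentle immunoprecipitation, eIF4A3 retrieves even stalled substrates that have no deposition site, probably by way of other spliceosomal proteins. A band obtained in this way may show only recruitment.

The detergent Empigen BB separates the two states. At 1%, it might be expected to spare only direct or crosslinked RNA contacts, making Y14 useless as bait. In fact, eIF4A3 closes on RNA with ATP, MAGOH–Y14 fastens it, and the whole assembly persists without crosslinking. Both baits recover spliced mRNA, while loosely associated eIF4A3 lets go.

The experiment requires the normal substrate, a 3′ splice-site mutant arrested before ligation, and a copy of each with the first exon cut to about 15 nucleotides. These copies cannot accommodate a complex 20–24 nucleotides upstream of the junction. An intronless transcript completes the set.

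Each RNA is incubated for roughly two hours in nuclear extract premixed with bait-containing or tag-only extract, since little subunit exchange occurs after splicing. Half is immunoprecipitated in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. The other half is bound and washed throughout in the same solution containing 1% Empigen. Following proteinase K treatment and extraction, samples are run next to 12% of input. Recovery of a species equals its pulldown signal less the tag-only signal, divided by its input signal and multiplied by 0.12.

Empigen-resistant mRNA with both baits indicates deposition, and resistant arrested RNA places that event before ligation. The arrested short-exon RNA should be recovered solely by eIF4A3 in mild buffer. Short-exon mRNA and intronless RNA should remain near background.

These expectations derive from qualitative work on one substrate family in human extracts. In mouse extract, a substrate known to receive the complex should be run in both buffers to gauge losses before a negative result is trusted.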